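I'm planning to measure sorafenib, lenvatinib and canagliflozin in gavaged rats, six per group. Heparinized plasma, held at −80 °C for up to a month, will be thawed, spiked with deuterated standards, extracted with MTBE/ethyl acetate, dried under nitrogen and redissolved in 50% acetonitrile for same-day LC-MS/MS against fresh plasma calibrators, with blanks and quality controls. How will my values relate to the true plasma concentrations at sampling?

If I imagine these values turning out wrong despite good blanks and quality controls, I look first at what happens before the internal standards go in. Drug lost during freezing, storage or thawing would be invisible to fresh calibrators and freshly prepared controls, and the results would read low.

How likely is that? To matter against ordinary assay error, the loss would need to be roughly 15% or more. Sorafenib and lenvatinib are fairly robust aryl ureas, and canagliflozin is a C-glucoside whose carbon-carbon linkage resists glycosidases. None has an ester or free thiol that would make it labile in rat plasma. A month at −80 °C and one ordinary thaw should cost very little. After spiking, any losses during extraction, drying or the same-day autosampler wait are shared by the deuterated standards and largely cancel.

The other thing spiked controls would miss is metabolites reverting to parent drug, since only the dosed rats' plasma contains them. I think of canagliflozin glucuronides and sorafenib N-oxide. However, those glucuronides are ether-linked, far more stable than acyl glucuronides, and poorly extracted into this solvent. The N-oxide would need both substantial abundance and substantial reduction to shift the parent result, which is unlikely with this mild preparation. Conversion in the ion source would matter only if the metabolites co-eluted with their parents.

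I therefore expect your values to match the true total plasma concentrations at sampling, within roughly 15%, or about 20% near the lower quantification limit, with no important systematic bias. Freezing a set of quality controls alongside the samples would document stability, but I see no reason to change the method or apply a correction.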